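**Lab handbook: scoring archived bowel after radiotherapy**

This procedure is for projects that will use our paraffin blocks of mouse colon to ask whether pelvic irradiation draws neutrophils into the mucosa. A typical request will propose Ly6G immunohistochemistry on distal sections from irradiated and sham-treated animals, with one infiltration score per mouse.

1. Choose a neutrophil elastase antibody suitable for paraffin. In frozen colon from young female BALB/c mice, healthy distal epithelium expresses Ly6G and stains strongly, mimicking infiltration. Paraffin is untested, so control for the same possibility.
2. Include healthy distal tissue in any Ly6G run. Neutrophils are scarce there, so a stained lining means Ly6G alone cannot measure them.
3. Match blocks by position, since proximal epithelium shows little or no Ly6G.
4. Score irradiated and sham mice by elastase-positive cells per mucosal area, so that the result does not depend on epithelial Ly6G.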